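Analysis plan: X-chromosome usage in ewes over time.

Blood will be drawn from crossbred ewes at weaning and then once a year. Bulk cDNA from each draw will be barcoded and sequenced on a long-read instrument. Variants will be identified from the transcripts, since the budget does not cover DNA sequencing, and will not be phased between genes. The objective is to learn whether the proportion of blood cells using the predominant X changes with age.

Every draw will first be tested on the two autosomes most similar in length to the X, and excluded if either has a folded allelic estimate of 0.60 or above. Passing at one visit will not clear another. Foreign RNA in a single tube could mimic a change with age, and neither narrow intervals nor agreement among X-linked genes would expose it.

All three chromosomes will share one variant caller and one set of thresholds. After mapping-bias correction, we will retain the deepest SNP per gene, with ten reads per allele and a cohort mean reference fraction of 0.40–0.60. Pseudoautosomal and escape regions will be masked. At least ten reference fractions, folded to x = max(r, 1 − r), will enter a maximum-likelihood fit of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), giving the estimate μ between 0.5 and 1.

Because the cutoff is empirical and may transfer imperfectly to long reads, we will verify that typical autosomes fall below it. Age trends will use passing draws only, and X values under 0.60 will be treated as hard to separate from balance.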